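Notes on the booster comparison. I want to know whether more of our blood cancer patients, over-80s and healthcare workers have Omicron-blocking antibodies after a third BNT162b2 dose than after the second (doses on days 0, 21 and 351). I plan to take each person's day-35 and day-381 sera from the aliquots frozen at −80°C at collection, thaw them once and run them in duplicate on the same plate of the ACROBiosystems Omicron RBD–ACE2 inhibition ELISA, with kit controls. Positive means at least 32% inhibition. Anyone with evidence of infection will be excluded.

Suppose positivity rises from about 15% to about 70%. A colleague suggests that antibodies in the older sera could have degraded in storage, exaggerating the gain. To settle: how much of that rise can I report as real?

Your day-35 sera will have spent about 346 days longer in the freezer, so any storage loss would favour the booster. However, IgG is stable for years at −80°C, and you are thawing each aliquot only once. To explain much of this rise, storage would have to remove a large share of the blocking activity, whereas the likely loss is within assay noise. That might move an occasional borderline sample across 32%, but little more. Running pairs on one plate also removes plate differences from the comparison.

The sampling intervals differ too, at 14 days after dose two and 30 days after dose three. Both are near the response peak, so this is unlikely to account for much. Weak Omicron blocking after two doses, followed by much broader activity after a third, is what affinity maturation and memory recall would predict.

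You can report essentially the whole rise, about 55 percentage points, as real, with no storage correction, assuming no freezer failure. Describe it as increased positivity for Omicron RBD–ACE2 inhibition one month after the third dose compared with two weeks after the second. Give the three groups separately as well, since the blood cancer patients may gain considerably less.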